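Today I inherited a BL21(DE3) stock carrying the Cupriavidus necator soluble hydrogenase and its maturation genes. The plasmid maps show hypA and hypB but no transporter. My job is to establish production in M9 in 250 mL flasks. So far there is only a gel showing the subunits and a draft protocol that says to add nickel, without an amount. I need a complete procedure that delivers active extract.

BL21 strains are poor at importing nickel, yet how much they need added depends on the system. Adding plenty to be safe could backfire. This enzyme under M9 autoinduction is normally satisfied by 1 µM even without a transporter, while 25–100 µM leaves activity flat or lower. Its regulatory counterpart under IPTG can respond up to 100 µM even with one. The discrepancy is unexplained, labs differ, and the low figure rests on widely spaced doses, so I must check it myself.

I start with demand, which is mg/L of enzyme divided by kDa. A hoped-for 20 mg/L at 200 kDa would hold 0.1 µM nickel. Incomplete uptake makes that a minimum.

Next come the genes. Having HypA and HypB makes 1 µM my starting guess. Without them, more nickel would buy only partial recovery. Adding HoxN1 could double or triple activity, a benefit extra metal won't reproduce.

IPTG might leave this enzyme inactive, so I'll autoinduce in M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. I'll grow at 22–25°C for 36–40 hours, sampling several times because the complex can fall apart with late harvesting.

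The deciding experiment is three cultures apiece at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. After noting growth, I'll lyse under argon with 50 mM succinate and follow H2-dependent NAD+ reduction, including 5 µM NADH to eliminate the lag. I'll calculate:

U/mg = (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).

The lowest dose that reaches top activity goes into the protocol. Good extracts should give around 2–3 U/mg, or 4–7 with a permease. If mine fall well short, I'll examine induction, harvest and lysis along with the nickel.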